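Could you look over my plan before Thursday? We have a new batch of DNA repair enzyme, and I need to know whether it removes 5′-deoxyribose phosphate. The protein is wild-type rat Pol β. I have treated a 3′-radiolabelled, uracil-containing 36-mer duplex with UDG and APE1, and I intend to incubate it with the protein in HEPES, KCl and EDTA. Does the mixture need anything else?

Your mixture is fine as it stands. Leaving out metal and nucleotide causes trouble with Bacillus subtilis LigD, which needs the one-nucleotide gap filled before it detectably releases dRP. You have Pol β, whose lyase acts directly on the gapped DNA and works in EDTA. Run your incubation beside a matched no-enzyme tube, stabilise both with 100 mM fresh NaBH₄ on ice, and separate by 20% urea-PAGE. Divide the released product by the sum of product and remaining dRP substrate, then correct for spontaneous loss using the blank.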